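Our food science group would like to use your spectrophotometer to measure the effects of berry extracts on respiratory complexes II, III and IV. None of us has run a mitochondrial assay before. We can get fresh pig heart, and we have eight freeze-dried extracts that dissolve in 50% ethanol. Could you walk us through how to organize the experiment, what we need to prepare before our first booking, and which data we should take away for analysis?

I'd make one batch of mitochondria, use the first booking for controls, then run one complex per session. Your main obstacle is that berry polyphenols directly reduce cytochrome c and the dye DCPIP, so every dose needs a blank without mitochondria.

Beforehand, homogenize about 10 g of trimmed ventricle in 100 mL of ice-cold 250 mM sucrose, 10 mM Tris and 1 mM EGTA, pH 7.4. Spin at 800 g for 10 minutes, then pellet the supernatant at 10,000 g for 10 minutes. Wash, measure protein and store aliquots at minus 80 °C. Freeze-thaw three times before use.

Run the assays at 30 °C in 25 mM potassium phosphate, pH 7.5 (7.0 for IV). For II, preincubate mitochondria with 20 mM succinate for 10 minutes, add 80 µM DCPIP, start with 50 µM decylubiquinone and read at 600 nm. For III, use 75 µM oxidized cytochrome c, 0.1 mM EDTA and 0.025% Tween 20, starting with 100 µM freshly reduced decylubiquinol. For IV, use 50 µM cytochrome c, reduced with ascorbate and desalted. Read both at 550 nm.

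Specificity controls are 10 mM malonate for II, 10 µg/mL antimycin for III and 0.3 mM KCN for IV. Include KCN throughout II and III, arranging safety approval first and keeping it away from acid.

At the first booking, try 1 to 20 µg protein per mL to find an amount giving steady initial slopes. Then screen extracts at 1, 10 and 100 µg/mL in triplicate, with 0.5% ethanol throughout and inhibitor controls at each dose. Confirm hits on three hearts and by oxygen consumption. If blanks overwhelm the signal, pretreat and wash the mitochondria, though this misses reversible inhibition.

Take away raw absorbance traces, including blanks, plus protein amounts, volumes and path length. Convert to specific activity with 19.1 per mM per cm for DCPIP and 18.5 for cytochrome c. Plot the total rate, the rate with inhibitor and their difference against dose in those units before expressing the difference as a percentage of vehicle. In III, polyphenols may compete for the enzyme's substrates, so even dose-matched subtraction can mimic inhibition. A falling total with a stable antimycin rate supports inhibition, while a steady total with a rising antimycin rate suggests interference. If the total falls and the antimycin rate rises, both may contribute.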